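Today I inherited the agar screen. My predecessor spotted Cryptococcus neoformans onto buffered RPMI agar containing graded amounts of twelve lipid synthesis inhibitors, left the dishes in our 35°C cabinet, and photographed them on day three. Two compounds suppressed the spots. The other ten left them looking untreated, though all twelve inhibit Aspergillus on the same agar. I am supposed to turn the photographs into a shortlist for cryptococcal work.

The natural first move is to measure spot density and keep the two winners. But that ranks the compounds in room air, and I care about tissue, where CO2 is around 5%. This yeast reworks its membranes under CO2, so some of the ten apparent failures could be active there. Sharper image analysis would never recover them.

I will pour two sets of dishes with twofold concentration steps and drug-free controls, keeping serum and Tween 80 out. Both get spotted from one suspension and stay unwrapped so gas can enter. One set goes into air and the other into 5% CO2 for 72 hours. I must first turn the CO2 incubator down from 37°C to 35°C.

CO2 alone can slow growth, so I need solid control spots in each set, plus a pH check. For each compound, I will divide the lowest fully inhibitory concentration in air by that in CO2 and look for a repeatable factor of at least four. My shortlist will follow potency in CO2. The supporting evidence is narrow, so I will confirm the agar hits in paired broth plates.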